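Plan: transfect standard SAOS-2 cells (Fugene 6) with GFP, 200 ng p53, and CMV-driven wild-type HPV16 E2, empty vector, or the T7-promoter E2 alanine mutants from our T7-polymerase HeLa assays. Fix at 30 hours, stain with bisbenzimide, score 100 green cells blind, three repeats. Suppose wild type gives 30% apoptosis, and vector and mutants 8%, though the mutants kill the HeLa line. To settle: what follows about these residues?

Let's trace how each E2 protein gets made. Wild type sits behind CMV, which the cell's own RNA polymerase II reads. The mutants sit behind a T7 promoter, which worked in our HeLa system because T7 polymerase was supplied. Standard SAOS-2 cells have none, and nothing in our transfection provides it.

Could cryptic transcription rescue us? We would need protein levels approaching those from CMV, and stray transcription should give a trace at most. Unless these backbones also have a mammalian promoter upstream, the mutant wells are effectively more empty-vector wells, which fits both scoring 8%. Green cells only tell us that the GFP plasmid was expressed. The HeLa killing shows that the mutants are active when made, but says nothing about their presence here.

So nothing follows about these residues. We can say that wild-type E2 raises apoptosis from 8% to 30% with p53 present, but we would expect 8% from the mutants even if they were fully functional. We should move them into the same CMV vector, confirm comparable E2 protein in SAOS-2, and repeat with and without p53. Only if expressed mutants stay at baseline can we argue that the residues are needed for this apoptosis.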